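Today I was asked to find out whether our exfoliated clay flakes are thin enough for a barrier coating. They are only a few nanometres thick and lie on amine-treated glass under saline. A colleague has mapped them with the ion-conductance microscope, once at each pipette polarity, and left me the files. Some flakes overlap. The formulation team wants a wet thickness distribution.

My clay and glass probably differ in charge. Pipette clearance peaks over neutral surfaces and drops for either sign, so taking the mean of both polarities would leave a charge-dependent offset. Subtracting them gives me approximately linear charge contrast, with no thickness information.

I will therefore measure where one flake lies flat on another, giving equal clearance on both sides, and confirm those steps disappear on subtraction. Since this reasoning rests on limited lipid evidence, I will check several flakes by atomic force microscopy, which can also handle the isolated ones.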